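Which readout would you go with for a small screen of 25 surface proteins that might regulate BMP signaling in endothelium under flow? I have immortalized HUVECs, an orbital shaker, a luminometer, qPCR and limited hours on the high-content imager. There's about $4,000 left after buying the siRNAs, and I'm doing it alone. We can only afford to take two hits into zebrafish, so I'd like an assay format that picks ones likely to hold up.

I'd use qPCR for endogenous ID1 and SMAD6, in unstarved cells. With only 25 genes it's manageable, and it lets you check knockdown and the flow response (KLF2) in the same sample.

- Shake for 24 hours in 20% serum, which brings BMP9/10 closer to blood levels. Brief, low-serum runs can mislead: they make endoglin look essential, although it restrains signaling after a day of flow in rich medium. First confirm that flow induces KLF2 and ALK1 knockdown lowers ID1.
- Use six-well plates with 2 mL of medium, starting around 150 rpm, although shear depends on your shaker's orbit. Harvest only the outer ring, because the center sees disturbed flow.
- Screen static and shaken wells in three independent runs, each with nontargeting and ALK1 controls. That's about 180 samples, so budget roughly $2,500 with SYBR reagents.
- Rank genes by how much they change the flow response in either direction. Retest the best five with separate siRNAs, spending your imager hours on nuclear phospho-SMAD1/5, ideally in primary cells. Your candidates may not behave like endoglin, so include 30-minute runs in both 0.2% and 20% serum.

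Take forward the two that pass both assays in rich medium and have a zebrafish ortholog expressed in endothelium, preferably without a duplicate that could compensate.

A BRE-luciferase reporter is the better first pass if you already have a stable line, since it's cheaper and faster. Otherwise, building one would take longer than it saves.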